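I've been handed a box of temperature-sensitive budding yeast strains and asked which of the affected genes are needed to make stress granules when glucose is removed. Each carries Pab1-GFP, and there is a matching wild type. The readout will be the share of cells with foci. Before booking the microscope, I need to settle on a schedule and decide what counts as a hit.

A granule count reflects the cells' recent temperature as well as their genotype, because an hour at 37°C can itself blunt the response to glucose loss. My instinct to heat generously would therefore work against me. Against a cool reference I could get false hits, and against a heated one I could miss true ones. Seeing no foci from heat alone wouldn't tell me whether the cells can still respond.

So I need the least heat that does the job, starting from about 10 minutes. That figure has only narrow support, from rich medium, and I should check it in mine. I'll take wild type through the entire assay after holds of 0, 10, 20, 30 and 60 minutes. My measure, induction, will be percent positive when starved minus percent positive when fed. Any hold that pulls it well below the unshifted level is out.

For the screen, I'll divide mid-log cultures grown at 25°C. One portion stays put, while the other gets resuspended in 37°C glucose medium for 10 minutes. Each then gets washed into medium with or without glucose for another 10. I'll prewarm the washes for shifted cells to discourage the protein from recovering, remembering that this is extra heat too.

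Pictures come straight afterward. I want three biological replicates, coded filenames and no fewer than 100 cells per sample. I'll call a hit when shifting costs the mutant substantially more induction than it costs wild type, tested as an interaction between genotype and temperature.

What if wild type looks feeble? I'll turn down the hold's length or temperature. Waiting longer without glucose could miss the peak, as foci may be fading by half an hour, and could disguise slow assemblers.

Finally, negatives get another try, with either an hour at a semi-permissive 33°C or about 2.5 hours of doxycycline in a repressible strain. They stay marked as unresolved until I verify depletion or inactivation.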